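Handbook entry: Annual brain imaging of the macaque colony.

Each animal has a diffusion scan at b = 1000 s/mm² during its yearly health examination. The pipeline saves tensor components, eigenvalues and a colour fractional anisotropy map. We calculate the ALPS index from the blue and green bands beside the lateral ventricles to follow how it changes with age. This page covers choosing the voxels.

1. Map λ2/λ3, the middle eigenvalue over the smallest. Hidden left–right fibres inflate ALPS while colour and anisotropy look normal, but they tend to raise this ratio.
2. Blacken colour-map voxels above 1.8. This empirical cutoff comes from humans, so verify that it removes known macaque crossings and preserves coherent tracts before fixing it.
3. Blinded to age, place regions only in surviving blue and green, because the bias may change as animals grow older.
4. Report independent, unmasked placements too, since masking can also remove real perivascular signal.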